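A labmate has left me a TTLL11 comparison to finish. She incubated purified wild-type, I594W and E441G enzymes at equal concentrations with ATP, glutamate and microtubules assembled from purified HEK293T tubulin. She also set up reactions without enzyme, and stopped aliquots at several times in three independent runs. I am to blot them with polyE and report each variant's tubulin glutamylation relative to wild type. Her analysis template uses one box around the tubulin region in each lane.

First I will establish the linear range with a dilution series of the strongest wild-type sample. A saturated reference would make every mutant look more active than it is, and no later arithmetic would repair that.

I did pause over the single box. In lysates of TTLL11-transfected HEK293T cells, polyE also detects an unidentified protein between α- and β-tubulin. It remains glutamylated by binding-defective mutants, so including it inflates their apparent activity on tubulin. Here, however, both the enzyme and the tubulin were purified before they met. The other cellular proteins were not there to be modified, so the signal in this region belongs to tubulin. Her template is appropriate, and I will proceed normally.

1. I will load equal amounts of tubulin within the linear range, keeping the variants and controls from each run on the same membrane.
2. I will record total tubulin, probe with polyE and take an unsaturated image.
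3. I will place an identical box around the tubulin region in every lane and subtract local background.
4. I will divide polyE by total tubulin to obtain R. The reaction without enzyme gives R_blank, which accounts for glutamylation already present on the tubulin.
5. I will plot R − R_blank against time and choose a point at which the wild-type signal is still rising roughly linearly. Comparing at a plateau would let a slow enzyme appear to catch up.
6. At that time, I will calculate (R_variant − R_blank)/(R_wild-type − R_blank) for each run.
7. I will check that catalytically dead E441G sits near the blank, then report the three values for each variant with their mean and spread.

These ratios can be read directly as relative polyE-detectable tubulin glutamylation under her reaction conditions.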